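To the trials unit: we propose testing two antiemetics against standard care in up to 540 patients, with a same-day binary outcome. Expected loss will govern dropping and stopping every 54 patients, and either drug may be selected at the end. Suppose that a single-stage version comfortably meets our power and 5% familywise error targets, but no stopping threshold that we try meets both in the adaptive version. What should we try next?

Too small a trial is unlikely to be the problem, given that 540 patients suffice in one stage. Notice, though, that your design makes two kinds of choice from early data, and you would be tuning only one.

A stopping threshold governs when everything ends. Meanwhile, the allocation rule can abandon an option whose result seems beyond doubt, and a chance extreme then stands as its final result. This probably explains why such rules give more false claims even when they never stop early.

For you, an ineffective antiemetic might shine in its first 18 patients, receive no more, and be selected. Continuing the other arms for longer would do nothing to correct its estimate.

We would therefore put the threshold aside and deal with dropping, which can push familywise error over target by itself. Hold the total at 540, simulate the null, and move the first look from 54 to 108, 162 and onward until error meets 5%. Check power, saving every stage's expected gain and best decision in both scenarios. Then replay those trials over a grid of thresholds, take the largest that satisfies both targets, and validate it on fresh runs.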